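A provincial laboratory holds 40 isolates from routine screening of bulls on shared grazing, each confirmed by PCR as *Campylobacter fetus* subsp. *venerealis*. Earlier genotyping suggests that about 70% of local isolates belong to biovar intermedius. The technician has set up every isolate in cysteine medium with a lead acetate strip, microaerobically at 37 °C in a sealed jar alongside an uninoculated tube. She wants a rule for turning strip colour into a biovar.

The customary rule equates white at 72 hours with biovar venerealis, but white paper has two explanations. The isolate may have a partly deleted cysteine transporter, or it may be an intermedius whose H₂S is not yet detectable.

Let p be the proportion of intermedius and m the fraction of those missed. Missed intermedius then makes up pm of all tubes. Assuming no false positives, true venerealis contributes another 1 − p of white tubes. The probability that a white tube holds intermedius is therefore pm/(pm + 1 − p).

At 72 hours, m is roughly 0.2. With p at 0.7, this gives 0.14/0.44, or about a third. Waiting until day five cuts m to something like 0.05, giving about a tenth. These miss rates rest on sparse evidence, so she should check them against PCR locally.

The rule follows. She should hold early negatives as pending, reread on day five, and call any blackening intermedius if the control stays white. Because m remains above zero, persistent negatives need L-cysteine transporter PCR, with 714 bp identifying intermedius and 310 bp identifying venerealis.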